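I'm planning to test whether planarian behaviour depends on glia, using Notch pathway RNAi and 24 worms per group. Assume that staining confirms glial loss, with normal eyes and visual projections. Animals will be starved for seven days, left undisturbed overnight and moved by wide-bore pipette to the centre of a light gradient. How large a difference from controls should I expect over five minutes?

Best answer: Most people would worry that the knockdown disrupts eye formation, but your normal eyes and projections set that aside.

I'd look at how little the test demands of its subjects. An effect that depends on a second input will be underestimated whenever that input is left out. Channel physiologists meet this with PIEZO1, a force sensor: a mutant can seem deaf to the drug Yoda1 at rest, yet respond fully while the membrane is stretched.

Your missing input may be prolonged neural activity. Glia are thought to mop up transmitters and waste, and a rested animal may have little to mop up. Expect knockdowns to reach the dark side in two to three minutes, only slightly behind controls, which could persuade you that glia hardly matter.

After sustained overstimulation, however, such worms are delayed or don't arrive within five minutes, while controls still manage. Keep your assay as the baseline, then shake both groups at 50 to 100 rpm for 20 minutes with an LED 25 to 30 cm overhead. Don't count on a few seconds of vibration. Check that the water stays cool, retest straight away, and score positions every minute. Compare the change between groups, keeping the worms that never arrive.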